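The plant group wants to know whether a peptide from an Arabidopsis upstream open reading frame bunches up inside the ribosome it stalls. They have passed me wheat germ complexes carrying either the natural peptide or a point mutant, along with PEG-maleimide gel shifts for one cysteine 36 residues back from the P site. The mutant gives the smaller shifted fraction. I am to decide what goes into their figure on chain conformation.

I should scan cysteines along both peptides and compare where each loses labelling relative to its own exposed level. Residue 36 could already be outside, where labelling tops out at a value peculiar to each construct. A stretched mutant with a low ceiling would then look more buried than a compact parent.

I will order positions 20, 25, 30, 35, 40 and 45, going further if either end has not flattened. After identical labelling, I will take background-corrected shifted signal over total signal, divide by the relevant peptide's plateau, and bracket the point where this passes one half. Whichever peptide stays protected farther from the P site is more compact.

The familiar boundaries, in the low twenties when extended and the low thirties when compact, rest on one bacterial peptide and may not transfer to wheat ribosomes. I therefore need compact and extended references in this extract, plus RNase release to show that hidden cysteines can react. Until then, their figure can claim only lower accessibility at residue 36.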